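A simplified medium may sustain cells while failing to support one of their functions. Mouse B cells briefly deprived of serum still switch to making IgG1 antibodies, but fewer switch to IgE, which is promoted by hormones in serum. Restoring the hormone restores the response. Success at one task therefore cannot certify a medium for another.

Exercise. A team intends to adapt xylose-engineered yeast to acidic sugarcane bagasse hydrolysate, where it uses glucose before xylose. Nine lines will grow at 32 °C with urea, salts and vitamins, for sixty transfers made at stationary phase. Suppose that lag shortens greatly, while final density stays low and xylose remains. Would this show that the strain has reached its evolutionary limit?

Solution. Every line shares one minimal recipe, whose adequacy is being inferred from a single response. The shorter lag corresponds to normal IgG1, and xylose use to the missing IgE, although no shared hormone mechanism is implied. If poor nutrition ends each passage early, better xylose users gain no advantage. The team could abandon a strain for lacking a trait that was never selected.

In sulfite liquor, evolution on urea and minerals alone can give just such yeast, probably for this reason. Some lines grown dense with yeast extract, however, later consume xylose without it. Bagasse needs its own test before any limit is declared.

Branch most lines into hydrolysate with 10 g/L yeast extract and continue evolving, restarting at OD600 0.1 or less. If diet was the obstacle, plateaus should rise and residual xylose fall over successive passages. Then screen isolates in the original cheap medium, ranking xylose consumption and biomass above lag.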